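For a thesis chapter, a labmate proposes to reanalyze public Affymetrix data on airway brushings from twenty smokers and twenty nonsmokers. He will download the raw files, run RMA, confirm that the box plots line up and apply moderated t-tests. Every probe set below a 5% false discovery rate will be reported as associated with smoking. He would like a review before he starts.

RMA values are made by adjusting background, matching probe intensity distributions and combining probes into probe sets. The finished values can still show log ratios that curve with intensity, even when box plots align. Curves that differ among arrays raise replicate variance and cause both missed and spurious calls. With no fold-change requirement, he could gain genes on correction or lose most of his list.

The plan needs a step before testing. He should graph the difference between group means against their average. He should also graph M = x − r against A = (x + r)/2 for each array, where x is log2 expression and r is the probe set's 25% trimmed mean.

Where trends bend, he should exclude controls, select about 5,000 probe sets with consistent ranks across all forty arrays, and fit each array's lowess curve on them at span 0.25. Subtracting that curve from all its values gives the corrected data. Important calls that change deserve qPCR with external standards.

I would approve the plan with this amendment: use corrected values if the graphs bend, and proceed unchanged if they are flat.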